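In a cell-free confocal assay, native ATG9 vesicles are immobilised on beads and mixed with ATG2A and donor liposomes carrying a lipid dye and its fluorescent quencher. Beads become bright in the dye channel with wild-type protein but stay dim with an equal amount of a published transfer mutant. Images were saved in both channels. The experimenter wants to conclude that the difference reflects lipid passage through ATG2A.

Dye brightness on a bead depends both on how much donor membrane is attached and on how far its dye has dequenched.

**Why are the dim beads ambiguous?**

The mutant may capture fewer liposomes, which would also reduce transfer. Its published label does not guarantee intact tethering. Such defects have been noted only briefly in vitro, and their size and generality are unknown.

**How can attachment be separated from transfer?**

Use the quencher channel to compare donor binding while titrating both proteins, since saturation could disguise a weak tether. Include beads without ATG2A, because native vesicles can bind liposomes themselves. Calculate R = (dequenching dye signal − bleed-through) / quencher-channel signal, and divide by R without protein. A result above one indicates dequenching beyond simple binding.

**Which outcome would justify the conclusion?**

The mutant must bind donors as well as wild type does while losing dequenching. If binding also drops, the two contributions remain unresolved. The same limit would apply if this mutant later failed to rescue cells, even with normal expression and localisation.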